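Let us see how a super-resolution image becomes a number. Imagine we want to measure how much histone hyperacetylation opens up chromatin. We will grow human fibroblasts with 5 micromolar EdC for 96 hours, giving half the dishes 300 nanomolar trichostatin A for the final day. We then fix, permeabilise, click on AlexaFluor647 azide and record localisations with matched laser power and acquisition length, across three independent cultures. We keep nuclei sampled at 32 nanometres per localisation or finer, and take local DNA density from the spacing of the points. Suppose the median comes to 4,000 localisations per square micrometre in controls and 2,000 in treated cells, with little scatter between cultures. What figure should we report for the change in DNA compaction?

Localisation density reflects DNA density multiplied by the fraction labelled and the detections per label. The raw ratio is 0.5, so the question is how much of it the last two factors could supply.

Trichostatin A slows or arrests replication, so treated cells may incorporate EdC for only 72 hours against 96 in controls. However, label already incorporated stays, and the labelled fraction saturates: one, two, three and four replications label 50%, 75%, 88% and 94% of strands. With a 24-hour cycle, a complete arrest on the last day gives a treated-to-control labelling ratio of about 0.93. With a 48-hour cycle it is roughly 0.86, and even steady linear accumulation gives 0.75. Explaining the whole result would require 0.5. This bias probably inflates the effect modestly, but is unlikely to create it.

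Detection could also differ. Yet more open chromatin should, if anything, admit the click reagents more readily, and overlapping blinks are more often lost in dense control chromatin. Both effects would shrink the observed difference.

Finally, the sampling cutoff could discard the most open nuclei. A spacing of 32 nanometres corresponds to about 1,000 localisations per square micrometre, half the treated median. Some sparse treated nuclei might be lost, again understating the change, so the number excluded from each group should be stated.

The figure to report is an approximately twofold, or 50%, reduction in median local density of labelled DNA, from 4,000 to 2,000 localisations per square micrometre, consistent with substantial decompaction. It is a density in the image plane and should not be converted into a volume packing ratio. As a rough sensitivity estimate, losing the last day of labelling would by itself put the underlying change at 1.7- to 1.9-fold for typical cycle times. Total EdC signal relative to DNA content in sister dishes would refine that correction.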